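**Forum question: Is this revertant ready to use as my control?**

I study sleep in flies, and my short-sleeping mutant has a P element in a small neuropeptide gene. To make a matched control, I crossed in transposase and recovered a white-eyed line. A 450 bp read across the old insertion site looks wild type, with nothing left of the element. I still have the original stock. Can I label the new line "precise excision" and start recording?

**Best answer:** Not yet. A line that reads clean at the site can carry an indel of a few bases 1–2 kb away, beyond your read and too small to see on a gel. Your control could itself be a mutant.

Sequence overlapping PCR products covering the whole gene, its promoter and at least 2 kb on each side of the site. Do the same for your original stock, so you can discount existing polymorphisms, and confirm any new change with a fresh PCR. Nobody knows how common these lesions are, so check each control you use.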